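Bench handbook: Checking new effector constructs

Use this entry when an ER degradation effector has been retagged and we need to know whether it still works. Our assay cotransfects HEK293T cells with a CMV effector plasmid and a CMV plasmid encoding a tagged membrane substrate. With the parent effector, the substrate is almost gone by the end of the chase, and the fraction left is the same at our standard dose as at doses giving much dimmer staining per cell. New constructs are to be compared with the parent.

Use the existing plasmids. A substrate needs a weaker promoter when its abundance hides degradation, probably by exhausting the host's disposal factors. The sign is that proportionally more disappears as expression is reduced. Ours is cleared almost completely, and equally well at lower levels per cell, so that problem is absent.

1. Transfect the standard substrate dose with parent effector, new effector or empty vector. Match total DNA so that the wells are comparable.

2. Use the usual effector dose and blot for it, because poor expression can resemble lost function and an excess can conceal a partial defect.

3. Include an unrelated protein with the substrate's tag and backbone to reveal general effects on expression.

4. Take the substrate's ratio of signal with effector to signal without, and divide by the control's ratio. This gives the corrected fraction remaining.

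5. Run the routine chase, since a fainter band alone does not prove faster turnover.

6. Accept the new construct if it matches the parent across independent transfections, which guards against a chance result.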